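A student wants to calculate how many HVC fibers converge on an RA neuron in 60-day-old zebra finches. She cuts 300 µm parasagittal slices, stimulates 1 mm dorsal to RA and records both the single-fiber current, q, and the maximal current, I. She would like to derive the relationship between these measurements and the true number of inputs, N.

The stimulated axons must travel a millimeter inside a thin slab. If a fraction f survives and currents add linearly, I = fNq, so I/q gives only fN.

Endpoints equally far from the midline do not guarantee a parasagittal route. A straight axon misaligned by θ exits thickness t within t/tan θ, roughly 600 µm here at 26°.

To raise f, mount each hemisphere dorsal side down on a ramp of about 26°. That angle is weakly documented, so compare it with flat cuts. At equal q, larger I identifies the better plane.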